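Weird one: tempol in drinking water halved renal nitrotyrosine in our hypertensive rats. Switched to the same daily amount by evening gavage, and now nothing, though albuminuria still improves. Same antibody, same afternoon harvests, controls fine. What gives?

It's probably the gap in exposure. Tempol clears quickly, and drinking spreads it over many hours, whereas your afternoon harvest now falls roughly 20 hours after a single bolus. Nitrotyrosine can drop soon after a dose and be back at diseased levels by the next day, while albuminuria can reflect cumulative protection.

To check, collect kidneys about 30 minutes, 2 hours and 20 hours after the last gavage, with time-matched vehicle controls and ideally a drinking water group. Use both early times because the window in kidney after oral dosing is uncertain. Suppression only at an early harvest means rebound. If none falls, the bolus probably covers too little of the day, and albuminuria may be improving through blood pressure, so measure that at the same times too.

Either way, for sustained suppression I'd return to drinking water. If you need exact dosing, split the gavage into two or three daily doses or use a minipump.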